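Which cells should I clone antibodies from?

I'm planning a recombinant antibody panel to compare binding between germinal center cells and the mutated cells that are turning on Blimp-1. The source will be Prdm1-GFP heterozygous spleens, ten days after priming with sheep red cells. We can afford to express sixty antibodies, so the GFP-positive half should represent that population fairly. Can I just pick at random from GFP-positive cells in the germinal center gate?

Best answer: If that gate requires GL7, your panel will omit mutated, GFP-bright cells that have little or none, and random picking won't restore them.

Among B220-positive, IgD-low, CD95-positive cells, a serviceable default is to collect GL7-positive dim and bright cells along with GL7-low or negative bright ones. Exclude GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, or you'll spend money on mostly unmutated antibodies. Count the three retained fractions, sort singles directly into capture buffer, and divide your thirty GFP-positive antibodies among them in proportion to those counts.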